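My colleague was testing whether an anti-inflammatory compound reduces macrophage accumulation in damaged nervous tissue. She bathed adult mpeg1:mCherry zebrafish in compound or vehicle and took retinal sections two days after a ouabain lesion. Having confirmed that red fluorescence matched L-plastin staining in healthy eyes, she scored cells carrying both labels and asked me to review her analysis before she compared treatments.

Her scoring rule needs changing. Agreement in healthy eyes does not survive an acute lesion, when many apparent macrophages lack mCherry. Demanding both labels discards them, and a compound that altered reporter expression could seem to alter cell numbers. She should rescore both groups, including every L-plastin-positive cell with an intact nucleus, red or not. Neighbouring sections from each group should show few Mpx-positive neutrophils and mainly macrophage morphology with H&E. If they do not, she should subtract neutrophils or describe her endpoint as total leukocytes.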